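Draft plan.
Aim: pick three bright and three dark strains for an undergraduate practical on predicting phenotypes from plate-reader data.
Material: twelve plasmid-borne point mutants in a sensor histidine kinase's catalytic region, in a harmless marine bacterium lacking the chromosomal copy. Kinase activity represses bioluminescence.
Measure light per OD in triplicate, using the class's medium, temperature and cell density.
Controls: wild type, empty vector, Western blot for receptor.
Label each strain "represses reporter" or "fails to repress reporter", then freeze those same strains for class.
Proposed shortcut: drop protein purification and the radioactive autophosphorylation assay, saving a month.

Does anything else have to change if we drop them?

Point mutations in a catalytic region need not all act in the same way. One may abolish autophosphorylation, another may impair phosphotransfer, another may shift the balance towards phosphatase activity, and another may destabilise the protein. Several different defects could thus produce equally bright cultures, and light output alone would not separate them.

Whether that matters depends on the labels. "Represses reporter" and "fails to repress reporter" describe what a strain does, which is exactly what light per OD measures. Neither asserts that the purified protein can or cannot autophosphorylate. The radioactive assay would add mechanistic detail, but a strain that glowed despite having an active enzyme in vitro would still be correctly labelled as failing to repress. The Western blot already shows whether a bright strain simply lacks receptor.

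Bioluminescence also varies with growth conditions, particularly density in a bacterium that may use quorum sensing. A strain that is dark in one culture could be bright in another. Here the screen uses the class's own medium, temperature and cell density, so the labels are assigned under the conditions in which students will test them. Plasmid expression may differ from native expression, but the students receive those same plasmid-bearing strains, and no inference to a chromosomal allele is needed. Freezing the tested strains also avoids any differences introduced by rebuilding them.

A resident copy of the kinase cannot mask the mutants because it is absent. Wild type and empty vector define the dark and bright ends of the range, while triplicates show which mutants fall reproducibly near each. Normalising to OD accounts for modest growth differences. The twelve might not include three clear examples of each kind, but the planned measurements would reveal that, and purifying protein would not remedy it.

The biochemical work therefore supports no claim that this practical needs to make. Drop the purification and autophosphorylation assay, save the month, and leave the rest of the plan unchanged.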